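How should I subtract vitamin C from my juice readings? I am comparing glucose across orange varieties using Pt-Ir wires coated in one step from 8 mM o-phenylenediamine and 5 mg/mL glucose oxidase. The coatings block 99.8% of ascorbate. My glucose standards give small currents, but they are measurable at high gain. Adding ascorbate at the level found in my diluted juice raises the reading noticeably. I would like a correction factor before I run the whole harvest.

Before correcting anything, remake some sensors with 300 mM monomer. Your barrier is fine, but you may have trapped very little active enzyme. A bath as dilute as yours can give a glucose signal dozens of times smaller, which makes the same tiny ascorbate leak dozens of times more important. Having plenty of enzyme relative to monomer does not protect you. At 300 mM, even 1 mg/mL may work as well as 5.

Published experience is mixed, and the trend may reverse in flow injection, so test several wires from each bath in your own setup.

Measure the glucose and hydrogen peroxide slopes on each wire, and divide the first by the second. Around 2% is healthy. A much lower value with a normal peroxide response points to the enzyme.

Next, divide ascorbate current by glucose current at the concentrations in your diluted juice, and use whichever recipe gives the smallest ratio. Only then decide whether you still need a correction. A single factor would be unreliable anyway, because the ascorbate response is nonlinear.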